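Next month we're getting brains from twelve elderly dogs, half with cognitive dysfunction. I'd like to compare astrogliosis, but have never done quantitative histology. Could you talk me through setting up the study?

I'd stain paraffin sections for GFAP with DAB and compare the percentage of positive tissue, using one value per dog per region. DAB avoids the lipofuscin autofluorescence of old brains, and a veterinary pathology lab will probably run it routinely. Choose one primary region beforehand, such as prefrontal grey matter, with hippocampus and white matter as secondary. Six dogs per group will reveal only large differences, so treat this as a pilot.

Settle collection first, because you can't redo it. Match groups as closely as possible for age, and record breed, sex, medication, cause of death and postmortem delay. Get the same cognitive questionnaire, such as CADES or CCDR, for every dog, including controls. Fix the same hemisphere in ten volumes of 10% neutral buffered formalin, slice it into 5 to 10 mm slabs once firm, and keep total fixation consistent at around one to two weeks. Freeze samples from the other side if the brains arrive fresh. If they're already fixed, record for how long.

Ask a veterinary pathologist to help take blocks at consistent landmarks and screen H&E sections for tumours, infarcts and inflammation, which also cause gliosis. Cut three to five well-spaced 5 µm sections per region. Optimise antigen retrieval and antibody dilution on spare dog tissue, then stain everything together, or in batches balanced by group, with positive and no-primary controls. Stain neighbouring sections for amyloid beta, and Iba1 if you can afford it.

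Scan coded slides at 20× with identical settings. In QuPath, which is free, outline grey and white matter separately, excluding folds and the naturally GFAP-rich rim beneath the pia. Set one DAB threshold on a varied handful of slides, check the overlays and apply it throughout. Plot all twelve dogs, report the group difference with a confidence interval from Welch's t-test, and check whether values track age or fixation time.

This month, take one spare block through the whole process, so that your beginner's mistakes happen on replaceable tissue.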